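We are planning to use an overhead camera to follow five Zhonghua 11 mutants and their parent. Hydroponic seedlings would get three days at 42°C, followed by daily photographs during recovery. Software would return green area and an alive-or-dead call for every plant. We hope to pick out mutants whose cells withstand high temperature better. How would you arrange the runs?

A plant turns brown in those images through a combination of heating and drying, and the camera records only the outcome. Submerged roots do not prevent the shoots from dehydrating. Zhonghua 11 survives this treatment better in saturated air than at 65% relative humidity, so a mutant that saves water can score well in drier air and look less exceptional in humid air.

Put all six genotypes through both humidities, replenishing solution daily and logging leaf and solution temperatures. Make the final survival call on day ten of recovery. If the humid trays stay almost entirely green, extend the heat until the lines have room to differ.

Reserve unphotographed plants for leaf sampling across the first 36 hours of heat. Record fresh weight (F), weight after soaking overnight (T) and dry weight (D). Relative water content is 100 × (F − D)/(T − D).

Send mutants with wetter leaves and a shrinking lead for water-loss studies, and prioritize those still ahead in saturated air for your cellular work.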